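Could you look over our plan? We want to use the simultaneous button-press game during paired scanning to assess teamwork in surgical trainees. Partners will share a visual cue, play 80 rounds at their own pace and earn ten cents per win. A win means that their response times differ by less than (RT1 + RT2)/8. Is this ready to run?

I'd first ask whether anything besides teamwork can raise your score. When a measure also responds to an incidental trait, whoever has that trait looks special. Disease genes, for instance, seem unusually connected in protein networks partly because they belong to biological functions with unusual connections of their own.

Your incidental trait is a habit of pressing at once. Speeded reactions are naturally alike, and at 300 ms your rule forgives a 75 ms gap. Two trainees who ignore each other and race can therefore win often, and you would call them a good team.

Before running, make the margin shrink smoothly for fast presses. Express each RT in seconds, set A = (exp(RT) − 1)/2.5 below 1.6 s, and otherwise leave A = RT. Require the raw gap to be under (A1 + A2)/8. Tell trainees, "The task is harder if you respond fast," but keep the formula and breakpoint to yourself.

Labs have had mixed results, so check this locally. Have some pilot pairs race and others try to coordinate, and inspect raw gaps as well as wins. If racing does equally well, narrow the fast margins again.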